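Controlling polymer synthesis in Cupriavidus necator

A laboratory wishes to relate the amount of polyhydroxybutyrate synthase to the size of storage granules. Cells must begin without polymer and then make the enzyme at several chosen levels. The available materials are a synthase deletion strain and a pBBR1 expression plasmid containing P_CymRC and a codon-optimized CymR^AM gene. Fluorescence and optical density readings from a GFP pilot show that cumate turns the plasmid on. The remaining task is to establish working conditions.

A quick reading of the pilot would mistake strong induction for good control. Polymer accumulates, so a little synthase made before induction could leave granules in the supposedly empty starting cells.

The chief concern is the repressor. CymR^AM carries S110G and A171V, which increase cumate sensitivity at the cost of higher basal expression and a narrower titration range. A171V contributes most of the leak, and S110G only partly compensates. Their location outside the DNA-binding domain does not protect repression.

First, revert both positions to Ser110 and Ala171 while preserving P_CymRC and the codon-optimized cassette. The resulting CymR^GV circuit is tighter than either the evolved or the canonical circuit on pBBR1 in E. coli and Burkholderia.

Second, compare all three circuits on one backbone in Cupriavidus, where that order is not established. Copy number and repressor abundance may alter it, and any cumate degradation needs separate validation. Investigate an unexpected order by exchanging the residues in both directions between the parent repressors.

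Third, measure a solvent control and a dose series, initially from a few micromolar to 200 µM cumate, extending it until output levels off. Divide blank-subtracted fluorescence by blank-subtracted OD600. Treat the floor, the ceiling and the width of the rising region as separate properties.

Fourth, replace GFP with the synthase in the deletion strain. Blot uninduced cells, then measure their polymer against a synthase-free control. Even the hybrid may yield product without detectable protein. If granules persist, try a single chromosomal copy and repeat both checks.

Finally, grow empty-circuit and circuit-free plasmid controls in the presence and absence of cumate. The repressor can affect host physiology on its own, and those effects must be distinguished from the effects of synthase dosage.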